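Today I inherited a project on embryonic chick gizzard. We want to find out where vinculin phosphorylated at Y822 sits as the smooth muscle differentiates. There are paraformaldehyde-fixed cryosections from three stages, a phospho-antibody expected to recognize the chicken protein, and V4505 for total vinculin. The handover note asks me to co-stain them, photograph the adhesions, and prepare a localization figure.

Photographing only adhesions would decide the answer in advance. In fixed developing mouse heart, most pY822 forms cytoplasmic puncta that V4505 and V9131 miss, perhaps because the protein changes shape. I do not know whether gizzard behaves that way, so I must test whether V4505 sees the modified pool here.

I will outline cells using smooth muscle actin, mark adhesions with talin, and take thin confocal planes through whole cells. Having no Y822F tissue, I will compare phosphatase-treated sections with buffer-only neighbors and try a second pY822 antibody. These checks are weaker than a mutant, but real signal should disappear with the enzyme and recur with the second antibody.

With thresholds set from the negative controls, I will measure background-subtracted pY822 throughout each cell and divide the adhesion mean by the cytoplasmic mean. I will look at V4505 last. If it labels the validated signal, overlap is usable here. If it does not, I will keep the unmatched signal and avoid both vinculin masks and pixelwise phospho-to-total ratios.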